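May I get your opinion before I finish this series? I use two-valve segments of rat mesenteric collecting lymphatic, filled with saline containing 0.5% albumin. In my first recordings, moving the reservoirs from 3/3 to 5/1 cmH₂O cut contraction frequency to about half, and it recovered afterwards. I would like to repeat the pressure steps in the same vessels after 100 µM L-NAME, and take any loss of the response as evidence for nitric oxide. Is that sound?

Recordings like yours arise when the pressure difference drives fluid past the endothelium, and the resulting shear releases signals that slow the pump. Raising one reservoir while lowering the other equally keeps mean pressure about constant, so the slowing can reasonably be attributed to flow.

This experiment runs into trouble with segments of three or four valves. They rarely respond at these gradients, probably because their resistance limits shear, and the luminal L-arginine used to make them respond competes with L-NAME. Yours have two valves and already respond in ordinary albumin saline. Neither difficulty applies, so go ahead with your paired design and your present solution.

1. Keep using the same length of vessel, on resistance-matched pipettes with tips of about 100 µm outer diameter.
2. Let each vessel settle for 45–60 minutes at 37°C and 3 cmH₂O. Superfuse with albumin-free saline as you record.
3. Measure frequency and amplitude for two minutes at each of 3/3, 4/2 and 5/1 cmH₂O.
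4. Restore 3/3 and wait up to ten minutes. Continue only if amplitude returns to at least 75% of its starting value.
5. Add 100 µM L-NAME to the bath for 20–30 minutes. Stay at this concentration, because 1 mM gradually weakens contractions even without flow.
6. Record a fresh baseline and repeat the steps and recovery with the blocker present.
7. Divide the frequency and amplitude at each gradient by the corresponding 3/3 value for that run, and compare the two runs within each vessel.

If L-NAME reduces or abolishes the slowing, you can read that as evidence that nitric oxide contributes to the native response. A few vessels run twice without the drug will show whether the response fades with time alone. Should inhibition persist, confirm the block with 1–10 µM acetylcholine, whose usual slowing of about 30% should be lost, before proposing another mediator. Keep your conclusion to rat mesenteric vessels over the gradients you tested.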